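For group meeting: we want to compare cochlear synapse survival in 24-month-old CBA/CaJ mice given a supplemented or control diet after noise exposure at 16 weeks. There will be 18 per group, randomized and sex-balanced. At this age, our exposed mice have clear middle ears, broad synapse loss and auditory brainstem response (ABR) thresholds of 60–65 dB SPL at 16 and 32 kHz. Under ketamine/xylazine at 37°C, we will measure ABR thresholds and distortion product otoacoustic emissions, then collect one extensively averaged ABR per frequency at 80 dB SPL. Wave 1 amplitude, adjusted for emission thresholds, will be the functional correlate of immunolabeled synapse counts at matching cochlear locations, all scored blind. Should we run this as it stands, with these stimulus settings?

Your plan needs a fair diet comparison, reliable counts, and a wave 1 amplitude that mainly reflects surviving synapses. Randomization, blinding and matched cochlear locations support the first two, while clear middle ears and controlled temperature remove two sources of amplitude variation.

For the third, what matters is whether 80 dB SPL gives a usable response for the supporting role you have assigned it. Your thresholds are 60–65 dB SPL, so the tone clears them by 15–20 dB. Going much softer would risk losing wave 1 altogether, whereas at 80 you can expect a modest wave that extensive averaging should bring out of the noise.

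Its amplitude will reflect cochlear sensitivity as well as synapse number. That would be serious if you were inferring synapse survival from the ABR alone, but you are counting the synapses at matching locations. You also adjust for emission thresholds and record ABR thresholds, so a diet effect on sensitivity would be visible and could be reported alongside the counts.

How closely amplitude follows counts in impaired ears is something only experiments can establish. In mice with broad loss it tends to remain a useful predictor across varying outer hair cell function, and louder tones are not reliably better, although the evidence is thin. Plotting your adjusted amplitudes against the counts will show how well that holds in this cohort, with no additional recording.

Go ahead with the design as written, including the single well-averaged 80 dB SPL response at each frequency.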